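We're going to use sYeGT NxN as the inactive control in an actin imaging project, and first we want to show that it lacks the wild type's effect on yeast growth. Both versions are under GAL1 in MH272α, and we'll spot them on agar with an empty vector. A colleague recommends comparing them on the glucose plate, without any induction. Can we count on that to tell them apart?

Yes. With this enzyme, strain and promoter, uninduced wild type reduces growth on glucose plates while NxN grows. Galactose stops both, so judging your control there would make it look no different from the active enzyme.

Bring fresh transformants to an A600 of 1.0 and spot fivefold dilutions on both sugars. Use the vector as your growth reference, and blot briefly induced samples to check that NxN is as abundant as wild type. With comparable protein levels, present the glucose difference as evidence that uninduced growth inhibition depends on catalysis.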